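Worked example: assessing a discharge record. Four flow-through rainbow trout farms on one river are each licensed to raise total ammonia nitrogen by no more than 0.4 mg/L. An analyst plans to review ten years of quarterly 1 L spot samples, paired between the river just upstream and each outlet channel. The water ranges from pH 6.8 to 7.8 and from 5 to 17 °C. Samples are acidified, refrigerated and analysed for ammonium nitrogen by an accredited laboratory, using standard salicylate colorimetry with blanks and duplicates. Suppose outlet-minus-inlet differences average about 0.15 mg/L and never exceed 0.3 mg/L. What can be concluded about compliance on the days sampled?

Salicylate colorimetry is run under alkaline conditions, where ammonium and un-ionised ammonia both react to form the same blue-green product. The result, although labelled ammonium nitrogen, is therefore total ammonia nitrogen, the quantity named in the licence. River pH and temperature alter the balance between the two forms but not their sum, so no correction is needed. Acidification and refrigeration limit volatilisation and microbial change before analysis, and pairing each outlet with its own upstream sample subtracts ammonia arriving from farms higher up the river.

The mean increase of 0.15 mg/L is under half the allowance. Even the largest, at no more than 0.3 mg/L, leaves a margin of at least 0.1 mg/L, whereas analytical uncertainty at these concentrations is typically a few hundredths of a milligram per litre.

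All four farms therefore met the ammonia condition on every occasion sampled. With about 40 pairs per farm, the record shows consistent compliance at those sampling times across the ten years.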